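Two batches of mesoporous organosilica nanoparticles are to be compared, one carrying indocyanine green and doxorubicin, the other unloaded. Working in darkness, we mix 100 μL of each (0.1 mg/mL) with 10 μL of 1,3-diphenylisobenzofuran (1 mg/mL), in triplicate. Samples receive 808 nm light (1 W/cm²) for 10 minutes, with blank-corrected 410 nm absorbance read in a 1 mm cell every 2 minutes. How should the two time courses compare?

Diphenylisobenzofuran (DPBF) loses its 410 nm absorbance when it reacts with singlet oxygen. Indocyanine green absorbs at 808 nm and can generate that species, whereas doxorubicin, ordinary organosilica and DPBF absorb essentially nothing there. The mixture contains about 37 nmol of DPBF in 110 µL, or 0.34 mM, giving a readable starting absorbance of roughly 0.8 over 1 mm.

The first question is whether something runs out. An assumed dye loading of 5 to 10% gives roughly 6 to 12 µM indocyanine green, which would absorb around a fifth of the light. With the sample fully illuminated and a singlet oxygen yield of a few tenths of a percent, production is of the order of 10 µM per second. Even if only a tenth is trapped, much of the probe could react within minutes. Air-saturated water holds about 0.25 mM oxygen, slightly less than the probe concentration, and the dye itself also bleaches. These limits should flatten the curve, but only after an easily measured decline.

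The second question is solubility, since the medium is unspecified. DPBF dissolves poorly in water, so a mostly aqueous mixture could lose absorbance through aggregation or settling. This would affect both batches and would have to be severe to conceal the light-driven difference. Enough organic cosolvent to keep the mixture clear, together with an unirradiated loaded sample, would address it.

The loaded particles should therefore show a clear fall at 410 nm, steepest in the first few minutes and then levelling off, while the unloaded particles should stay nearly flat. That difference supports light-driven generation of reactive oxygen, most likely singlet oxygen, by the encapsulated dye. The plateau should not be read as a measure of photosensitising efficiency, and readings every 15 to 30 seconds would be needed if an initial rate is wanted.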